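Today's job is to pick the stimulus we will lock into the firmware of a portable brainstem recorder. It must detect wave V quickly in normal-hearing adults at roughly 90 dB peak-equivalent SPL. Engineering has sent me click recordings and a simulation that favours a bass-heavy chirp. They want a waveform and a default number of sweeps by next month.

I should ask whether the simulation only moves responses in time. If so, it misses that loud chirps also reduce the basal contribution, probably by separating the base's low-frequency drive from its on-frequency drive. More bass increases that penalty without lifting the percentage gain at the apex. My starting candidate is therefore white, even for wave V.

To check, I need white and pink chirps with clicks matched in spectrum and energy. I will record them all at our level, unmasked and in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, and difference successive responses. For each band I will align click and chirp, integrate absolute amplitude over about 5–9 ms, and bootstrap 100 × (chirp − click)/click across listeners. Basal negatives would show the penalty, and they should help explain the broadband gain.

The sweep count will come from measured broadband amplitude and noise, scaling with the square of noise over signal. This effect is thinly documented, so any future near-threshold mode gets its own test.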